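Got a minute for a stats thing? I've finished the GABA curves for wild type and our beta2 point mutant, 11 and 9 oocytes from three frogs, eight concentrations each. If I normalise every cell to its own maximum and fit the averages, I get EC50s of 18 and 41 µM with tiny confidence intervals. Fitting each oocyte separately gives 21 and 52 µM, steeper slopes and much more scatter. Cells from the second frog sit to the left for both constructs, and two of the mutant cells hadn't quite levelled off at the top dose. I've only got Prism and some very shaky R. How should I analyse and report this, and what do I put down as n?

Fit each oocyte separately and do the statistics on logEC50, allowing for frog. Averaging curves with different midpoints flattens the slope, and fitting those averages hides the variation between cells, hence the tiny intervals.

Prism is enough. In a Grouped table, make the constructs columns and the frogs rows, with individual logEC50s as replicates. Run an ordinary two-way ANOVA, which accounts for the second frog shifting both constructs, so keep that frog in. Take the antilog of the construct difference and its 95% confidence limits to get the fold shift, probably near 2.5.

For the two unfinished curves, fit the raw currents with Bottom fixed at zero and Top free, since normalising to the last dose and treating it as maximal underestimates EC50. Keep them if Top is reasonably well defined, and say whether omitting them changes the conclusion.

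Write n as "11 wild-type and 9 mutant oocytes from three frogs". Report geometric mean EC50s and the fold shift with confidence intervals, plus mean Hill slopes with SD. Show the averaged curves for illustration, beside individual logEC50s coloured by frog.

If the shift differs noticeably between frogs, or a reviewer wants frog as the unit, use a paired t test on the frog means, with n = 3 and correspondingly little power.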